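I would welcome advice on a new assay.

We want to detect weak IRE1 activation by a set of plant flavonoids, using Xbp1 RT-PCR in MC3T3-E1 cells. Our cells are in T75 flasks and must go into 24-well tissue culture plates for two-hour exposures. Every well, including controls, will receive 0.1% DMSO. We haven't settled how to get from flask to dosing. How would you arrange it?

Most people would ask about the solvent, but yours is low and matched across wells.

The step to think about is the transfer, because it disturbs living cells ahead of a test for slight disturbance. Preparation can provoke a response of its own, which then becomes the supposed starting state. People who stall ribosomes with drugs to preserve their binding partners meet this problem: harsh treatment can reduce the association they wanted to capture, probably by triggering a shutdown of translation initiation.

For you, the provocation is moving cells onto fresh plastic. Dose too soon and the controls will already be splicing, so a weakly active flavonoid could be discarded as inert.

The timing is a particular fact about MC3T3-E1. Replating alone produces substantial Xbp1 splicing that crests at about six hours and subsides by 24. It goes with spreading, so attached cells are not necessarily rested, and enzyme-free detachment offers no protection. Trypsinise as usual and seed at least 24 hours before dosing, allowing for roughly one doubling a day so that wells stay subconfluent. Include 2 mM DTT for six hours as a positive control. Harvest all wells together, and calculate spliced intensity divided by spliced plus unspliced, for controls as well as compounds.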